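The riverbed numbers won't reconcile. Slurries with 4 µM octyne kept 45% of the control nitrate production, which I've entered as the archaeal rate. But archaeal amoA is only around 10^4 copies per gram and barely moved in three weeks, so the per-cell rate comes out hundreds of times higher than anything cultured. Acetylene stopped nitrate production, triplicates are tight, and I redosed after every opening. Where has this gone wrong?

Most likely in treating all octyne-resistant activity as archaeal. In sediment, ordinary bacterial oxidizers can stay substantially active at 4 µM despite redosing, possibly because octyne sorbs. Acetylene supports autotrophic oxidation, but neither that nor tight triplicates shows octyne worked. Comammox Nitrospira may also contribute, or your qPCR is undercounting archaea.

Start with your existing DNA. Compare initial and final betaproteobacterial amoA in each sediment's octyne bottles, since growth alongside nitrate production indicates incomplete inhibition. Quantify comammox clades A and B too, and see which population could support the rate. Rerun archaeal amoA at tenfold dilution with a spike to check PCR inhibition, and with a second primer set to check coverage. Spike sediment to check extraction recovery.

Then compare 4, 8 and 16 µM octyne, plus 100 µM allylthiourea separately. Activity that collapses under allylthiourea points to bacteria, including comammox. A decline with more octyne suggests underdosing, though higher doses can affect archaea. Meanwhile, relabel the 45% as octyne-resistant nitrification, an upper bound on the archaeal share.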